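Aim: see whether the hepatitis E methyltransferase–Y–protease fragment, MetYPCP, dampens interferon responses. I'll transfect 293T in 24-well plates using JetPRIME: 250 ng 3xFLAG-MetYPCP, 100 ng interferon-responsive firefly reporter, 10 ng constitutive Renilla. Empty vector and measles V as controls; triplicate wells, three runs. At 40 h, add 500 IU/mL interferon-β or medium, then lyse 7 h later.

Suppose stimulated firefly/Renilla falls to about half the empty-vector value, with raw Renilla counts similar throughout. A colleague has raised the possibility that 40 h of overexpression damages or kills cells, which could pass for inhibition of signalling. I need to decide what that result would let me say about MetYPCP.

Let's draw what each signal depends on. Firefly needs a living, transfected cell that can respond to interferon and then transcribe and translate the reporter. Renilla needs the same cell and the same expression machinery, without the interferon pathway. Because the plasmids are delivered together, Renilla reports on largely the same cells that make MetYPCP.

Now suppose MetYPCP does nothing to signalling and simply damages cells. To halve firefly, it would have to remove about half the responding cells or halve their protein output. We would then expect raw Renilla to fall substantially too, with the ratio changing little. Instead, Renilla holds steady and the ratio halves, so general toxicity fits poorly.

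Could Renilla hide late damage, given that it is made from the start while induced firefly appears in the last 7 hours? That would need injury beginning just around stimulation, with the cells remaining intact and holding on to old enzyme. Renilla turns over, and much of its expression occurs on the second day, so damage building over 40 hours should show. This explanation is possible but unlikely.

We should also ask whether MetYPCP lowers firefly regardless of interferon. The medium-only wells address that. If basal firefly/Renilla is similar and fold induction falls, the effect is on the induced response. If basal and stimulated values both halve, we would check a constitutive firefly reporter, although there is no particular reason to expect that here. Measles V shows that the assay can detect inhibition.

So we could say that overexpressed MetYPCP reduces interferon-β-driven reporter activation by about half in 293T cells, and that the steady Renilla counts argue against cell damage as the cause. We should report those counts and the fold induction alongside the ratio. The result supports dampening of the interferon response, while leaving open which step is affected and how much it matters during infection.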